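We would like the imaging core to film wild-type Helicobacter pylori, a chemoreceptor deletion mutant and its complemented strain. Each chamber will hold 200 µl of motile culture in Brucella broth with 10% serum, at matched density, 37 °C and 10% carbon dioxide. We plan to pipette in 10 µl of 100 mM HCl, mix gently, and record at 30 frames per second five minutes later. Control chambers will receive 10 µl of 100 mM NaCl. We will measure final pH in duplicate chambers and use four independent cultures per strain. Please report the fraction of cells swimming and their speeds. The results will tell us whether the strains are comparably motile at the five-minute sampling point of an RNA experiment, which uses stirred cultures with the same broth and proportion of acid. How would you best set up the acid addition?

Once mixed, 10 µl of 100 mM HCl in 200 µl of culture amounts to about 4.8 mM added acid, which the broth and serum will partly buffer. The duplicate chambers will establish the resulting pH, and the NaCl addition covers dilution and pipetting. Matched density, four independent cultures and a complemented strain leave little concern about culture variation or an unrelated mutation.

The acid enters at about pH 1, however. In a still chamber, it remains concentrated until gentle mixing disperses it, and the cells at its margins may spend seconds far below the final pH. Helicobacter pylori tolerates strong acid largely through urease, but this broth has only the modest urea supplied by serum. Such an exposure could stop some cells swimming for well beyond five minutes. How many cells would meet it, though? The acid is less than a twentieth of the final volume, and the plan includes mixing, so only a small share of the suspension should encounter it at anything near full strength, and only briefly. Acid entering the stirred RNA cultures also forms a short-lived plume. After that, cells in both experiments spend almost the whole five minutes in the same broth with the same proportion of acid, which is the condition the films need to represent.

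Mixing also removes the difficulty peculiar to a chemoreceptor mutant. A lingering acidic patch could drive one strain out of the field while another stayed, but a uniform chamber offers nothing to swim away from. Swimming fraction and speed require no gradient, and no conclusion about sensing is being drawn.

The addition should therefore go ahead as proposed, with 10 µl of 100 mM HCl pipetted into 200 µl of culture. Mixing should follow immediately, using the same few gentle strokes for acid and NaCl chambers, and additions should be staggered so that every recording begins at five minutes.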